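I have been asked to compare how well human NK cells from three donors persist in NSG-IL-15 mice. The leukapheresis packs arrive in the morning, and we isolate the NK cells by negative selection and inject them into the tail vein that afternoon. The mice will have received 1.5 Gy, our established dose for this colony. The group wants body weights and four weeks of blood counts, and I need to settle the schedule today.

My first thought is whether these cells need a rest before injection. NK cells taken straight from expansion on feeders with IL-15 and IL-21 arrive activated, and they can make irradiated IL-15 transgenic mice lose weight within 24–48 hours, drastically with some donors. For such cells I would wash them and withhold all cytokines for the last two to four days. I would also pilot that, since the evidence is thin and results differ between labs.

Ours, however, go from the pack to the mouse in one day. They never meet feeders or added cytokines, so there is no activation from expansion to subside. Holding them in plain medium would only cost me cells.

I will therefore inject on the day of isolation, as planned, with equal viable numbers from each donor. Our dose can stay too, because it is established in this strain. I will weigh the mice before irradiation, at injection and daily afterwards, keep an irradiation-only group, and count human CD45-positive, CD56-positive cells in blood weekly.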